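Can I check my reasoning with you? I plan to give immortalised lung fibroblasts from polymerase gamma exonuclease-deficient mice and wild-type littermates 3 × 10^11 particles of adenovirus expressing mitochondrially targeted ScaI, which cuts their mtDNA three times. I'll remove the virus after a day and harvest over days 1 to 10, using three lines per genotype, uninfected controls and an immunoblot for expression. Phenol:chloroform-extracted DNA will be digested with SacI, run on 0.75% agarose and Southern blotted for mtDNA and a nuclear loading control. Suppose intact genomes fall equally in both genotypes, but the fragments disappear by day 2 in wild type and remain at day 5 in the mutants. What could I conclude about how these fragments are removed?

Let's treat the fragment signal as production minus removal. Three cuts in a 16.3 kb genome give pieces averaging about 5 kb. Could the mutants simply be making them for longer? Intact genomes fall equally, so the initial supply is similar, and once that pool is depleted there is little left to cut. With comparable ScaI expression, production is unlikely to explain a gap of several days.

Next we set degradation against dilution. At roughly one division a day, growth would lower the signal at most about fourfold by day 2, and probably less after such a heavy infection. That would leave strong bands visible, so their disappearance in wild type points to degradation.

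We should also remember that mutator cells already carry a linear mtDNA species of about 11 kb. Our uninfected lanes and the predicted ScaI/SacI band sizes distinguish it from new fragments.

We can therefore conclude that rapid removal of cut mtDNA in these fibroblasts depends on polymerase gamma's exonuclease activity, with clearance delayed from under two days to beyond five without it. Direct digestion by the polymerase is the simplest explanation, although we haven't shown that it acts directly or alone, and slower routes may remain.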